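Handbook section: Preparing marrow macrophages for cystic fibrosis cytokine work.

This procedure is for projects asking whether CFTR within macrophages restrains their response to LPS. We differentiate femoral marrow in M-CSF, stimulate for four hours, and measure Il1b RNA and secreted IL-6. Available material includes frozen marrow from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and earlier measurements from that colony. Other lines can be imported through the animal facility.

1. Import donors that have no rescue transgene. This choice matters most, because gut-corrected macrophages express human CFTR RNA at roughly normal mouse Cftr levels, which could conceal a phenotype. Fresh stock is unlikely to differ, and extra animals or transgene-matched controls leave CFTR in both groups. Order null, F508del or G551D mice with wild-type littermates, confirming that the line is not gut-corrected.

2. If intestinal obstruction rules these out, delete Cftr with LysM-Cre. Use Cre-matched controls and measure deletion efficiency, since deletion can be incomplete.

3. Run two RT-PCR assays on DNase-treated RNA from the differentiated macrophages, one specific to the disrupted mouse region and one detecting human CFTR. Genotyping and mouse primers alone miss transgene expression. Include wild-type macrophages and CFTR-expressing human epithelial cells to show that both assays work, and reactions without reverse transcriptase to reveal DNA carryover.

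4. Interpret the assays as a pair. If you use cross-species primers, a signal with no mouse-specific counterpart suggests the transgene. Sequence the product, because residual mouse transcript could also amplify.

5. Calculate relative abundance as 2^(−ΔΔCt). Here ΔCt is CFTR Ct minus reference gene Ct, and ΔΔCt is mutant ΔCt minus wild-type ΔCt. Confirm that both species amplify with similar efficiency, or the ratio will mislead.

6. Probe for protein with an antibody recognizing mouse and human CFTR, ideally using transgene-free null cells to define background. Confirm point mutants functionally instead, since they can retain RNA and protein.

7. Label the earlier measurements as coming from cells lacking mouse Cftr but probably expressing human CFTR, and repeat them in verified deficient cells before judging whether macrophages need it. Expression is better established than functional rescue, which remains unproven. Keep the old strain for other questions only where the relevant cells demonstrably lack CFTR.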